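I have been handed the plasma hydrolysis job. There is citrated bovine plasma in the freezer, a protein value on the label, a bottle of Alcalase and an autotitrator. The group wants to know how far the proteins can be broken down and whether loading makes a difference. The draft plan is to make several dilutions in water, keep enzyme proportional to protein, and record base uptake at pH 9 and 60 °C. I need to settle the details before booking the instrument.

My first instinct is to take the thinnest mixture as the best the proteins can do. But I would be reducing enzyme and plasma salts in step, so their ratio would never improve. The small solutes in this material can take roughly a third off measured hydrolysis at the dilute end, and up to about half at the concentrated end. Even a flat stretch at low loadings could sit well below the true level.

So dialysis has to come first. I will hold back some plasma as it is and put the remainder in a membrane of roughly 14 kDa, against cold distilled water. I will go on changing the bath until it stays near the fresh water reading of about 1 µS/cm. The label value will then be wrong, so I must measure protein afresh before working out any dilution or enzyme addition.

Next I will run dialysed and untreated samples side by side, covering at least my bottom and top loadings, with Alcalase at 1:25 by mass for two hours. Percent degree of hydrolysis is 100 × V × N / (m × α × h), with V in mL of base, N its normality, m in grams of protein, α = 0.992 and h = 8.3 meq/g.

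I need to read both height and slope. The difference in height is the effect of dialysis, and I cannot call a slope substrate inhibition if dialysis removes it. A free amino group assay will help show whether the titrator is misleading me. Before calling any products equivalent, I will stop them at the same degree of hydrolysis and compare peptide sizes.

My expectations come from a single enzyme and plasma source, so my own pairs will decide. I cannot name a responsible solute without adding it back. If the group ends up processing untreated plasma, those are the numbers it should plan around.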